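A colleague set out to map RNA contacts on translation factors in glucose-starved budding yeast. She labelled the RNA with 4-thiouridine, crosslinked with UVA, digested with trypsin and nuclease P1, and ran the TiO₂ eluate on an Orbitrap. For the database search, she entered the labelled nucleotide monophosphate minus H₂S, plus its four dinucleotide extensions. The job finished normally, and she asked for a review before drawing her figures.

Building the list from P1's cleavage chemistry is customary, but it assumes that each nucleotide reaches the detector with just one phosphate. In this workflow, a mononucleotide with two can outnumber every other adduct. None of her five entries has its mass, and the software gives no warning of the omission.

She should repeat the search with C9H12N2O11P2 (+385.9916 Da) added, retaining C9H11N2O8P (+306.0253 Da). Both should be cleavable and allowed on every residue, with two or more missed cleavages. Counting matches per adduct will show whether the diphosphate leads here, which matters because that expectation rests on one laboratory's work.

The new matches could also be phosphopeptides carrying the monophosphate. She should leave protein phosphorylation out of this search and test that explanation with lambda phosphatase on a parallel sample. The enzyme acts poorly on nucleotides, so a true diphosphate stays prominent while a separate search shows conventional phosphopeptides dwindling. Each site in her figures still needs several fragment ions excluding phosphate on serine, threonine or tyrosine.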